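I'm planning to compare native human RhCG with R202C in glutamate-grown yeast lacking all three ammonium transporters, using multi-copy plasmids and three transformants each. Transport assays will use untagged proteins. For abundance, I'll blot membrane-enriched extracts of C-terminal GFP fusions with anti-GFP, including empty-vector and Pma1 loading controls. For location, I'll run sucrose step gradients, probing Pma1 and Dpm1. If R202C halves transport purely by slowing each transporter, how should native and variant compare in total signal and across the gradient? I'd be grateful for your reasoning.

A yeast cell growing on glutamate does not need RhCG for nitrogen, so there is little pressure to compensate for a slow variant by keeping more plasmid. Each new RhCG molecule folds in the endoplasmic reticulum, where overexpression may leave some stranded, while the rest travels onward. A purely kinetic defect changes none of this.

The molecule also carries GFP, which could alter its folding or trafficking. However, the tag sits on the cytoplasmic tail and is identical in both constructs. To mislead, it would have to mask or create a roughly twofold difference specific to R202C, which is unlikely. Growth of the tagged strains on low ammonium would readily confirm function.

During harvesting, the cell briefly loses nutrients and may internalise surface proteins. Prompt chilling largely stops this traffic, and both strains experience the same wait, so their distributions should still reflect the growing state.

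Native and R202C should therefore give about equal full-length GFP signal relative to Pma1, with no corresponding band in the empty vector. Their gradient profiles should also match, with the same share in the dense, Pma1-rich fractions and the same share, possibly substantial, alongside Dpm1. Halved transport with unchanged plasma membrane abundance would indicate about half the activity per transporter.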